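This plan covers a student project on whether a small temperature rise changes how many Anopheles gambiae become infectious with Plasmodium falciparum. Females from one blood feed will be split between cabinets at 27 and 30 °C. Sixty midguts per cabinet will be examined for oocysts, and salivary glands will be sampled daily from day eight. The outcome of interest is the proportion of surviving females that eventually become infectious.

We will estimate three quantities per cabinet: establishment, development time and conversion from oocysts to gland sporozoites. Sampling will continue until gland prevalence is stable, and conversion will equal that stable value divided by oocyst prevalence, with uncertainty propagated from both. Comparing midguts alone would overlook infections that heat ends later. Conversion should be almost complete at 27 °C, but it drops sharply past 28 °C, so we anticipate only about a seventh at 30 °C. Because that size is provisional, our reported outcome will be oocyst prevalence multiplied by our own measured conversion.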